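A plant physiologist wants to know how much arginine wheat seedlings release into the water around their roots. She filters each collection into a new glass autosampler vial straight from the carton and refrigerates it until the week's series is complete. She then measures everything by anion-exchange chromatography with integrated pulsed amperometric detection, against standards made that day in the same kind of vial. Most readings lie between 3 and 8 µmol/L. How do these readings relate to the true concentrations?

Arginine is barely retained, so its peak also collects early-eluting material apparently released by unwashed glass. After storage time t, the signal therefore represents C + b(t), where C is true arginine and b is the vial's contribution. Fresh standards cancel at most b(0), leaving an excess of b(t) − b(0). Expect b to grow from roughly half a micromole per litre to two or three within a refrigerated week, although evidence is limited. Measure it by injecting fresh and week-old water blanks. Keeping 100 × b/C below 5% requires C above 20b, so collect these dilute samples in polypropylene.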